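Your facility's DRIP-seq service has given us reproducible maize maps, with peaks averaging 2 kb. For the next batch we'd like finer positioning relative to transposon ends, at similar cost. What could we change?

I'd switch to sonication before the pulldown and use a strand-specific library. Assuming your last batch used standard restriction digestion, those 2 kb peaks largely reflect fragment size, because a hybrid anywhere on a fragment brings down the whole piece. Shearing to about 200 to 300 bp should place edges within a few hundred bases, although long R-loop regions will still look broad.

For sharper edges at little cost, digest with mung bean nuclease (5 U in 100 µl, overnight at 37°C) and phenol-chloroform purify before shearing. It removes the displaced strand and cuts the junctions while largely sparing the hybrid, so look for pileups of read starts. Don't substitute S1, which can shift boundaries. The dose may need titrating for maize.

The library method matters because sonication tends to break off the displaced strand, leaving hybrids that ordinary double-stranded ligation handles poorly. Ask for either a single-stranded DNA library or second-strand synthesis with dUTP, as in sDRIP. Either adds a modest cost, and recovery may fall, so send extra material if you can.

The cheapest alternative is a cocktail of four-base cutters, as used in plant ssDRIP-seq. It is preferable if sonication loses too much signal, but boundaries still depend on cut sites. Digest your reference in silico around the transposons of interest, and choose enzymes insensitive to CG and CHG methylation, such as MseI. For near-base positioning at a handful of insertions, use non-denaturing bisulfite treatment and long amplicon sequencing instead.

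In maize, mappability may limit you as much as fragment size. Use paired-end 150-base reads so that one mate can anchor in unique flanking sequence, and map to your own inbred's assembly, since insertions differ greatly between lines. Include an identically sheared input, because a drop in mappability at a transposon end can look just like an R-loop boundary.

Before committing the batch, try one previously mapped sample with and without mung bean nuclease, each with an RNase H control, checking recovery by qPCR at a few known peaks and then sequencing at your current depth. Go ahead if the strong sites return with sharper edges and disappear with RNase H.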